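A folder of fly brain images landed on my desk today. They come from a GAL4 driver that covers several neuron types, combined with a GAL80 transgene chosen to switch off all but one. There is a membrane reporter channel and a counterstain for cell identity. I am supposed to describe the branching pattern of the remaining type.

I cannot tell which types remain from the genotype. GAL80 may leave a whole group labeled even though that group expresses the gene supplying its promoter, and I would then credit its branches to my target. So every type in the parent pattern stays a candidate until the counterstained brains show it lacks reporter. I will identify labeled somata in each brain, account for the unwanted cells' known arbors first, and provisionally assign the rest, leaving inseparable overlaps open. Then I will confirm the branches and endings with an independent, cleaner driver.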